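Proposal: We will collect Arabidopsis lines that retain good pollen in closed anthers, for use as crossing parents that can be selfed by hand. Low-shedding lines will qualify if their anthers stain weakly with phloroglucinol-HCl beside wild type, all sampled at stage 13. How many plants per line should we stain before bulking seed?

Review: Immature anthers would also look pale, but your matched staging covers that.

Replication, however, cannot correct a probe that sees just one version of a substance and scores the others as nothing. In hybrid fruit flies, an antibody recognising only one parent's Vasa protein makes ovary regions containing germ cells look empty.

Your probe responds chiefly to coniferaldehyde residues, so it may exaggerate lignin loss and admit lines with working walls and little pollen to recover. Limited evidence shows that barely stained anthers can keep lignin autofluorescence, probably reflecting changed composition, and open normally, with abortion explaining the poor shedding.

Use at least three plants per line, but change the entry criterion. Section stages 11 to 13 alongside wild type, and Alexander-stain intact anthers. Bulk only lines whose anthers remain closed around purple grains, after confirming that those grains germinate.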